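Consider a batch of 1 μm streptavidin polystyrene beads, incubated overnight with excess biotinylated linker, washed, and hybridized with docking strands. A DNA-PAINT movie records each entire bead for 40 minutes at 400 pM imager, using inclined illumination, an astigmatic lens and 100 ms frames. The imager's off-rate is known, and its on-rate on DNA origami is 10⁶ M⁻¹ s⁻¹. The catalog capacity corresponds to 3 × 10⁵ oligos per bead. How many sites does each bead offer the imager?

Begin with one reachable site. It waits an average of 1/(k_on × c) for an imager and stays occupied for 1/k_off. When occupancy is brief compared with waiting, its visits during time t are approximately Poisson distributed, with mean

n = k_on × c × t = 10⁶ × (4 × 10⁻¹⁰) × 2,400 = 0.96.

A fraction exp(−n), about 38%, of sites is never visited, and about a quarter are visited repeatedly. Summing over N reachable sites gives an expected event total of

E ≈ N × n, so N ≈ E/n.

An unreachable strand contributes nothing to this sum. That is why neither catalog capacity nor a bulk assay can supply N. Capacity predicts nearly 300,000 events here, whereas this kind of preparation may give only hundreds. That expectation rests on one bead product, and its cause is untested, so E must be measured.

To obtain E, locate each bead by autofluorescence and isolate its cloud with DBSCAN. Discard misshapen clouds and record the fraction of beads indistinguishable from background. One visit can span several frames, so merge consecutive localizations, splitting groups farther apart than the mean lateral uncertainty. Lower c if spots overlap. Visits at different sites can coincide, which hides dark intervals and undermines whole-bead qPAINT.

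To go beyond the approximation, simulate beads with a range of N, letting each site bind at k_on × c and release at k_off for the length of the movie. Plot E against N and read each bead's N from its observed E. This accounts for both missed and repeated visits.

Since N belongs to the bead, it should stay constant when you halve the movie or change c. Noncomplementary beads should give far fewer events.

Finally, E constrains only the product k_on × N. If the true on-rate is half the origami value, the inferred count is halved, and these checks still pass. Report the distribution as origami-equivalent accessible sites and retain that on-rate downstream. The method is demonstrated up to about 2,000 sites per μm².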